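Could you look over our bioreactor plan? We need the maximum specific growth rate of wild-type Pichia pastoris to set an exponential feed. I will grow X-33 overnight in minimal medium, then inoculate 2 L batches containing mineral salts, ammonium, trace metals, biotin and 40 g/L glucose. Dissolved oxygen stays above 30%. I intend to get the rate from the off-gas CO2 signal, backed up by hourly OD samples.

What stands out is X-33 in a medium with no histidine. Although sold as wild type, it carries a defective His4 (C557G) and grows slowly without that amino acid. Your CO2 curve could therefore track histidine synthesis and understate the maximum on glucose.

Add filter-sterilized L-histidine to both the seed culture and the reactor, scaled to biomass. Your glucose should yield about 20 g/L dry cells. At a general yeast estimate of 10–15 mg per gram, that requires 200–300 mg/L, so the conventional 40 mg/L would run out.

The size of the slowdown is poorly established, so run replicates at 0, 300 and 600 mg/L. Fit ln(CO2 evolution rate) against time during exponential growth, and confirm the slope with ln(OD). Accept a dose once doubling it no longer raises µ.

For the wild-type figure, run Y-11430 (CBS7435), because X-33 inherited over 70 other mutations from GS115 that histidine cannot correct. Base the feed on the strain and medium you will actually use, and report both with the rate.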